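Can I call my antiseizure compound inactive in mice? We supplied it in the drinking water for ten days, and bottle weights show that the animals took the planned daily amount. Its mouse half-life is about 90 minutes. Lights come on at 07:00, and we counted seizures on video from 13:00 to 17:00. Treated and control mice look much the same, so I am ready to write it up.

Calling it inactive could discard a working compound that was barely present while you filmed. Mice do most of their drinking at night, so a correct daily intake can coexist with very low afternoon levels.

Work out 0.5^(hours since drinking ÷ half-life). If intake largely stops at 07:00, you have about 6% left at 13:00 and 1% at 17:00. Daytime sips or persistence in the brain could change that picture, so measure plasma at the end of the night and the end of the day. Do this in both sexes, near the start and finish of dosing, and record seizures overnight too.

If the trough is real, ask your vet about a pump or a longer-acting compound, then retest. Resist simply adding more to the bottle, which also raises the night peak. Meloxicam is a useful warning here. Its half-life of around 2.3 hours leaves mice below estimated therapeutic levels by day, while 20 mg/kg/day for five days can still damage the gut and make them seriously ill, females especially.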